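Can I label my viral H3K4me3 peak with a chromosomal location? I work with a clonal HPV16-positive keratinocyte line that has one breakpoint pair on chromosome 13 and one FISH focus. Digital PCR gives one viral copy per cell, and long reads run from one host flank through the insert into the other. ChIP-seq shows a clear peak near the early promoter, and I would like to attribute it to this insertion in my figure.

Yes, label it as the chromosome 13 insertion. Attribution gets difficult when cells carry many viral copies, because a head-to-tail viral array can go undetected alongside a mapped virus-host array, even with one breakpoint pair and one focus. Those lines need fiber-FISH and a single-cutter Southern to apportion their copies.

Your digital PCR finds just one copy, and your long reads place it between its flanks. No other copies remain to contribute signal. Calculate ChIP/input enrichment normally and report it for that site.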